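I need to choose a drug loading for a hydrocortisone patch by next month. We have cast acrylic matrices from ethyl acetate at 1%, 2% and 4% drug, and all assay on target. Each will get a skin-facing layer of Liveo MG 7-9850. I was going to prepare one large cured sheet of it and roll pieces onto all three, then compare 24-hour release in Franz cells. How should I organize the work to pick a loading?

Change the assembly first, or you may select a loading for a patch you will have to redesign. Cured silicone grips acrylic poorly and can remain on the wearer. Applied as a liquid, it holds better, probably because it wets the surface before crosslinking.

1. Dry each uniform matrix, starting with an hour at 80 °C, and confirm that residual solvent is below 1%. Excess solvent can compromise the cure.
2. Blend the silicone 1:1, degas it, and knife it onto the cooled matrices within 30 minutes.
3. Use one coat weight throughout, between 15 and 20 mg/cm². Around 10 mg/cm² is marginal and may delaminate, so resist thinning it to speed release.
4. Cure for 20 minutes at 80 °C, then add a liner.
5. Peel samples from a test surface. If they leave silicone, revisit dryness, coat weight and heating.

These settings come from another drug, so verify cure and hydrocortisone recovery at every loading. Then run replicate Franz cells on the constructions that pass, and choose the lowest loading that meets your release target.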